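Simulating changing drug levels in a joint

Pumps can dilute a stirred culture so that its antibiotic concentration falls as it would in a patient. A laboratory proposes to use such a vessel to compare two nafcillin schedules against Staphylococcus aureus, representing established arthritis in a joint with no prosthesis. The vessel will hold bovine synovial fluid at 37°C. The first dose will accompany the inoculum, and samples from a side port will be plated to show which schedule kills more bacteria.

The most important choice is when to give the first dose. In shaken bovine synovial fluid, S. aureus collects into microscopic aggregates that enlarge into visible clumps within hours. Both forms occur in infected joints. The concentration needed for inhibition in that fluid can be around 4–30 times that in broth, and a six-hour head start typically raises it severalfold more. If the same holds under stirring, immediate dosing could make an inadequate schedule look sufficient.

Timings from shaken plates may not transfer to a pumped vessel, and they already vary between laboratories, so begin with your own apparatus.

1. Run the vessel without drug, using your isolate and fluid lot at about 10^5 colony-forming units/ml and the intended stirring and flow rates.
2. Look for clumps every hour. Measure aggregates by confocal microscopy with SYTO 9 stain after 2, 6 and 9 hours and an overnight incubation. If the culture stays dispersed, simply compare the schedules in fluid and broth.
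3. If aggregates grow, choose two starting points, one when they are 5–30 µm across and one when clumps can be seen. Prepare runs for both with matched bacterial loads.
4. Count the bacteria just before dosing, sampling through an opening wide enough to admit clumps. Break up each sample with 5 minutes of sonication at 45 kHz, followed by 30 minutes in 100 µg/ml proteinase K at 37°C. Examine a Gram stain, since an unbroken clump yields only one colony.
5. Apply each schedule to intact cultures at each starting point. Include untreated runs, plus broth and fluid runs dosed at inoculation with the same load.
6. Disperse all later samples in the same way, and express survival relative to the count at the first dose. A thousandfold fall is 99.9% killing.

Report the two sizes separately wherever killing differs, and call one schedule better overall only if it wins against both.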